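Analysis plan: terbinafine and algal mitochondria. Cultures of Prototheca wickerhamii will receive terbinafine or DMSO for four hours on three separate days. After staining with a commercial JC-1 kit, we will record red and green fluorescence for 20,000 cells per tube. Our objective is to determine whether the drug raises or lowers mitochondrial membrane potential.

Every run will include an identically stained CCCP titration, because limited evidence indicates that this depolarizer can increase the ratio in this species, mimicking hyperpolarization. From background-corrected signals, we will calculate F = (sample red/green)/(DMSO red/green) per replicate.

CCCP will be evaluated first. If its F falls clearly below 1, conventional interpretation will apply provisionally, pending a second probe with its own successful uncoupler control. Otherwise, any drug-induced increase will be reported as possible mitochondrial perturbation, with neither a change in potential nor its direction established. The scale will not be inverted.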